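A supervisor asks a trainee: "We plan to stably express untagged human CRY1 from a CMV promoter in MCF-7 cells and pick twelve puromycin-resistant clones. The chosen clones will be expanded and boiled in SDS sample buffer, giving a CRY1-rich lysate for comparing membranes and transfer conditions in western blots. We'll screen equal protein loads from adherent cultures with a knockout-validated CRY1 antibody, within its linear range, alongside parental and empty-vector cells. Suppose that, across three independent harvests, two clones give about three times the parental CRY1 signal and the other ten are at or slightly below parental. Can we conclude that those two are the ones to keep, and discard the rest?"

The clones only have to supply lysate with plenty of CRY1, so what matters is whether the threefold signal is real and will still be there after expansion.

Loading and transfer errors are typically tens of percent, well short of a threefold difference, and would hardly favour the same two clones in three independent harvests. The knockout validation and linear range deal with band identity and saturation, while the empty-vector cells cover any effect of selection itself.

CRY1 is a clock protein, so harvest time could contribute. However, unsynchronised cultures average over cells at different phases, and MCF-7 cells have weak rhythms to begin with. It is implausible that two clones were repeatedly caught at a large peak which ten others and both controls missed.

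CRY1 also represses its own gene, so some of the ten might make transgenic protein while reducing their endogenous supply. With an untagged construct you could not tell those from clones that express only the resistance marker. That would matter in a study of clock function, but your membranes will see total CRY1, and those ten offer no more than parental cells. Likewise, integration effects or altered physiology in the two high clones are irrelevant once the cells are boiled in SDS. Two good expressers out of twelve is an ordinary yield.

CMV promoters can become silenced, but this usually develops over weeks to months of passage. A hundredfold expansion takes only about seven doublings, and expression has already held across your harvests. At 20 µg per lane, even a few milligrams of lysate will supply over a hundred lanes, so prolonged culture is unnecessary.

Yes, keep those two and discard the rest. There is very little risk of losing anything useful for this purpose, and you can expand them and make the lysate as planned.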